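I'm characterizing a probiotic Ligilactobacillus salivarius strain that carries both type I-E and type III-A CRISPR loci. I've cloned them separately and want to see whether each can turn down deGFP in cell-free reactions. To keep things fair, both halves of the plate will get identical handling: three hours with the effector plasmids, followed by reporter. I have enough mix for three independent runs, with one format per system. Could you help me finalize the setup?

The shared three-hour wait is what catches my eye. It favors Cascade but can eliminate detectable Csm repression, so identical handling could falsely suggest that only your I-E locus works.

Keep the wait for Cascade, with a poor-PAM control because weak targets can also become repressed. Assemble the Csm reactions fresh just before reading, with 1 nM Csm-Cas6-array plasmid and 0.5 nM reporter together. Inducible T7 constructs also need 0.2 nM polymerase plasmid and 0.5 mM IPTG.

Give Csm several targets near the transcript's 5′ end, as distant sites may miss real activity. Avoid flanks that base-pair with the crRNA tag, and include nontargeting and template-strand guides.

Follow paired 5 µL wells for 16 hours at 29°C. Using unsupplemented mix as the blank, compute (targeting − blank)/(nontargeting − blank) at the endpoint, then apply Welch's t-test across your runs. Expect roughly one for the template-strand guide.

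Neither preference is firmly established. A negative calls for more early guides, while a working guide lets you compare schedules later, each with its own nontargeting control.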